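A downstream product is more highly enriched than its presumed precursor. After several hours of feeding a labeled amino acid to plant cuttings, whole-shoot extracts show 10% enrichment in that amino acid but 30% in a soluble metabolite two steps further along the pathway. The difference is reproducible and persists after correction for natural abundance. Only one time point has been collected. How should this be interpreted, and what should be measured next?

The likeliest explanation is that the product is made from a small, highly labeled pool of the amino acid, which your extract mixes with larger unlabeled stores in vacuoles and tissues the feed barely reached. This is common in plants and fully compatible with your pathway. If it is the only route, the active pool must have reached at least 30% enrichment.

That pool may sit just above the cut. In Arabidopsis stems fed phenylalanine, the lignifying base appears to capture label, leaving the free pool higher up mostly unlabeled even when uptake is brisk. Other plants and amino acids may differ, so check by sampling the base separately.

Timing is the next possibility. If the feed ran out or uptake slowed, the amino acid could have lost its label quickly while the product retained label acquired earlier. A single time point cannot distinguish this from separate pools.

Before feeding again, check the calculation and peaks. A product built from several precursor units has several chances to acquire label, so three units at 10% give about 27% labeled molecules. Compare enrichment per precursor unit. Also check unfed extracts and a second ion for interference, especially anything inflating the unlabeled amino acid peak. An alternative route is a weaker explanation, since the label must still originate in the amino acid you fed.

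Next I would run a time course with a constant supply, harvesting three or four cuttings at 0, 15 and 30 minutes and 1, 2, 4 and 8 hours. Move a parallel set to unlabeled amino acid at 2 hours as a chase. Weigh the tubes to follow uptake, freeze the rinsed basal 2 cm, upper stem and leaves separately, and measure both concentration and enrichment in the amino acid, intermediate and product.

If the amino acid plateaus low while the product climbs past it, you have separate pools. If it peaks above 30% and then falls, timing could be enough. If the discrepancy vanishes within individual organs or stem segments, pooling the shoot caused it.

Look for the intermediate in your existing extracts first. Enrichment near or above 30% would support the pathway, and it is often a better proxy for the active pool. Using the bulk 10% could substantially overestimate flux.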